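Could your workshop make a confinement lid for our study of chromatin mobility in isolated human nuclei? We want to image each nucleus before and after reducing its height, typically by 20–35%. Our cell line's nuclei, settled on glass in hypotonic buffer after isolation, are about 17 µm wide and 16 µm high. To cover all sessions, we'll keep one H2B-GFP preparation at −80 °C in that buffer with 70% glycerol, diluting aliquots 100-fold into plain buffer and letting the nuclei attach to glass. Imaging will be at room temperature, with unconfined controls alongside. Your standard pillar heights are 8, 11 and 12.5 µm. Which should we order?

Starting from 16 µm, pillars of 12.5 µm give about 22% compression, 11 µm gives 31%, and 8 µm gives 50%. That would favour 11 µm, provided the nuclei under the lid really are 16 µm high. But that figure describes nuclei after isolation, and the ones being imaged will also have been through 70% glycerol, storage at −80 °C and an abrupt dilution.

Nuclei in hypotonic buffer are swollen, with a size that depends on chromatin charge, retained macromolecules and the lamina. Concentrated glycerol can dehydrate and shrink them. The hundredfold dilution leaves only 0.7% glycerol, so I am not much worried about the residual solvent, and the nuclei may swell back. However, returning to the same buffer does not guarantee the same size if contents have leaked or the envelope and chromatin have changed. They may also spread differently on glass.

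A modest change would matter. If the stored nuclei stand 12 µm high, the 11 µm lid compresses them by only 8%, the 12.5 µm lid never touches them, and 8 µm becomes the right choice. Yet ordering 8 µm on that suspicion would halve the height of fully recovered nuclei and risk rupture.

The unconfined controls should account for drift at room temperature, and imaging each nucleus twice handles differences in baseline mobility. Neither can rescue a lid with the wrong gap. Fortunately, H2B-GFP makes the relevant height easy to obtain.

Before ordering, I would take one aliquot through the actual freezing, dilution and attachment procedure, then measure a few dozen nuclei in axially calibrated confocal stacks at the time confinement would begin. For a median height of about 10 to 12.3 µm, order 8 µm pillars. For about 13.8 to 17 µm, order 11 µm, reserving 12.5 µm for anything taller. If the median falls between 12.3 and 13.8 µm, no standard size puts the typical nucleus in range, and I would ask for a custom height near 9.5 µm. Hold the order until that thawed aliquot has been measured.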